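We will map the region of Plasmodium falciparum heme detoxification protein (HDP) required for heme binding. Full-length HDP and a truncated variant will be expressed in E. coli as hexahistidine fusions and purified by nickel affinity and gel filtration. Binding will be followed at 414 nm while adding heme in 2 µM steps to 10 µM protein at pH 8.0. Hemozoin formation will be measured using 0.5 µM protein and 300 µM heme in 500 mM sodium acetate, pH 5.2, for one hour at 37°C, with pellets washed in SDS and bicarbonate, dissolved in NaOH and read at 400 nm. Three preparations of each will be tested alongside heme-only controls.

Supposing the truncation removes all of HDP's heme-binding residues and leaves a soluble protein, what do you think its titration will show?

I first ask what could still bind heme once the native site is gone. No cleavage step is described, so 10 µM truncated protein carries 10 µM tag, or 60 µM histidine. At pH 8.0 those side chains are mostly unprotonated, and tethering them together makes it easy for two to coordinate one heme iron. Bis-histidine ferric heme absorbs at about 412–415 nm, just where I would be looking.

Would that signal be large enough to matter? With a rough extinction coefficient of 100 per mM per cm, each 2 µM addition could give up to 0.2 absorbance units, against roughly 0.07 for free heme. One site per tag provides capacity for five additions, comparable to a native site. Even with a dissociation constant of 10 µM, nearly half of the first addition would bind. Subtracting the heme-only control would leave that signal intact.

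I am less worried about the tag driving hemozoin formation. At pH 5.2 its histidines are mostly protonated, and 0.5 µM tag could hold well under 1% of the 300 µM heme. It would have to catalyse or nucleate crystallisation, which binding at pH 8 does not imply.

So I expect the truncated protein still to show binding, with a 414 nm band that grows and tends towards saturation, probably weaker or of lower capacity than full-length HDP. That could wrongly suggest that the remaining region contains a native site. I would cleave the tags, remove the released peptide and uncleaved protein, and titrate again. The truncation should then approach the heme-only line.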